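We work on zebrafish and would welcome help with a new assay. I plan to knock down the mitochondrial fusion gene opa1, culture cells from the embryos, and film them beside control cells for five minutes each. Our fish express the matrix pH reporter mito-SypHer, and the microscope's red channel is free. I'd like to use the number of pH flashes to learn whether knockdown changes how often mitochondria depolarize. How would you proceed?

Put the potential dye TMRM in that red channel and record both signals simultaneously. In mouse embryonic fibroblasts, deleting OPA1 almost abolishes visible flashes yet barely changes depolarization frequency. Results vary among labs, and a zebrafish knockdown is an open case, but the same behavior would make your cells look falsely quiet. Identify a few dozen sharp, reversible TMRM dips per group, then ask which have a flash. Report the dip rate and the flashing fraction. Rely on flash counts only if that fraction is high in both groups, and otherwise compare the dips.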